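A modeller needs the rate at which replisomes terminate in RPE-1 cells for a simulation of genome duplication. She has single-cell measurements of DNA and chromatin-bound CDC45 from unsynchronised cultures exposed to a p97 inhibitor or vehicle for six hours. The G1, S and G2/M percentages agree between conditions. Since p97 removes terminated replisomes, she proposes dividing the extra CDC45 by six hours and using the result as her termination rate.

Her calculation requires replication to continue normally during treatment. We can derive what would establish that.

The number of cells in a phase is roughly the rate of entry multiplied by the time spent there. Ignoring the excess of young cells in a growing culture,

S fraction ≈ S duration/total cycle duration.

Multiply every duration by k, and k cancels. Matching percentages therefore fit both normal cycling and near arrest. Six hours of p97 inhibition appears to produce the latter, although the evidence comes from cultured human lines and arrest outside S phase is inferred from markers.

Next, bound CDC45 is the sum of contributions from moving forks, stalled forks and terminated replisomes. Her rate assigns the entire excess to the last term, which is unjustified if forks have stalled.

To recover speed, she needs cells with a known starting point. EdU given at the end reports only current synthesis, so the label must precede the drug. She should pulse parallel dishes with 10 µM EdU for 20–30 minutes, collect one as time zero, wash the rest and add inhibitor or vehicle. Further collections belong at three hours, six hours and the time a pilot shows controls completing S phase. Each is stained for EdU, DNA and phospho-histone H3.

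Replication carries a cell from the G1 peak to the G2 peak, so for undivided labelled cells,

position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak).

Cells scattered through S phase average about 0.5 and approach 1 as they finish. After confirming that controls advanced, she compares the gains in position and the labelled fractions reaching 4N or returning to G1. Mitotic fractions and a final EdU pulse in separate dishes provide cross-checks, and both should fall during a stall.

Equal progress with normal synthesis supports attributing excess G2 CDC45 to failed unloading. A lag means her quotient cannot serve as the normal termination rate. She should then examine retention after LRR1 or UBXN7 depletion, checking that synthesis is preserved.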